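Dear student,

How can a cell vanish from a count while staying in the dish? Virologists see this when they track infection with a fluorescent reporter. Infected cells fuse, begin to die and go dark, though some remain attached. A fluorescence score calls these advanced infections uninfected, whereas looking for clustered nuclei finds them. The process under study has erased its own evidence. Keep that in mind as we turn to your plan.

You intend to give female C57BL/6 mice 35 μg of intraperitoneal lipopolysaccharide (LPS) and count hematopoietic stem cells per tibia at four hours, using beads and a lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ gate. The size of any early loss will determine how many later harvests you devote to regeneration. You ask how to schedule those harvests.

Your schedule rests on a signal surviving the very challenge you are studying. CD201 is your fluorescence, and responding stem cells are your dark cells. You would record an early collapse and then, as positive cells return by 24 hours, an apparent regrowth. Unlike the infected cells, yours need not be dying, and they have no distinctive shape, so you must find them through other markers.

Four hours after LPS, CD201 is strongly downregulated, but lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ numbers are stable. Count live single cells through that gate in both groups. Report CD201 within it, setting the boundary with a control stained for everything except CD201. The evidence for stability is narrow, and Sca-1 induced on progenitors may inflate later counts, so pilot any longer series. For now, book harvests at four and 24 hours with matched controls, using the second to test whether CD201 returns.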